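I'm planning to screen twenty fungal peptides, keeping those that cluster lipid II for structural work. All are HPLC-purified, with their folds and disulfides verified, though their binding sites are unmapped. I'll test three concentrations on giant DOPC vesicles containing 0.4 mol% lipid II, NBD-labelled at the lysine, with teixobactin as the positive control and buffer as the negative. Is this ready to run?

Most people would ask about misfolded peptides, but you've verified the folds. I'd look at your reliance on a single derivative to represent the target for twenty unknown binders. An appended group changes the surface that partners meet, and can make or break contacts. Immunologists meet this when a peptide coupled to an antibody binds cells on its own account, spoiling the antibody's selectivity.

In your screen the appendage is NBD, and the danger runs the other way, towards lost interactions. Peptides that use the pentapeptide could be discarded as inactive. Teixobactin won't warn you, because it leaves that stem free and clusters this probe happily.

The standard lysine label can give a complete false negative with a stem-engaging ligand, even one that leaves the lysine side chain mobile. Dye interference is the probable explanation. It's documented for one defensin, so I can't say how many of yours are at risk.

Screen with the dye at the far end of the isoprenyl tail. Click 0.3 mM NBD-alkyne onto 0.1 mM omega-azido lipid II with copper, THPTA and ascorbate overnight, purify on DEAE cellulose, and keep your 0.4 mol%. Retest negatives with your lysine probe, since a tail label could hinder tail binders. Before committing to structures, confirm assembly by atomic force microscopy on bilayers with and without 1 mol% dye-free lipid II.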